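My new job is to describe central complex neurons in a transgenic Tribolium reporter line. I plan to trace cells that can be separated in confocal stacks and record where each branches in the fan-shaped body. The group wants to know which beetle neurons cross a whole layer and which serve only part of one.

Tracing more beetles would only repeat any distortion this line introduces. A Drosophila split-GAL4 line reportedly shortens normally complete fan-shaped body arbors. That proves nothing about Tribolium, but I should check.

I'll divide arbor width by layer width for any known spanning types, here and in an unrelated line, with matching reporters and several brains each. Shortfalls here would make my other widths possible underestimates. Regardless, unfamiliar partial cells need confirmation from another line or, failing that, electron microscopy.

Meanwhile, I'll list them as putative, with line and cell count, and draw only conclusions that fit both partial and full coverage.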